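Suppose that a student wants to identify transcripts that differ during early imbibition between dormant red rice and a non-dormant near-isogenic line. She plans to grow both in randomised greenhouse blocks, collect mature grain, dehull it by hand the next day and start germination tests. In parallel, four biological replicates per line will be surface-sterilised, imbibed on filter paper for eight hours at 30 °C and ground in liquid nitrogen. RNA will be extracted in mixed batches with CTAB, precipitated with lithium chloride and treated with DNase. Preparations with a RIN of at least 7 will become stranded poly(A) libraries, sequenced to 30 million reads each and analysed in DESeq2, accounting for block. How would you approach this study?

My first question is whether the grain going into the mortar will really differ in dormancy. Using it straight after harvest limits after-ripening in the red rice, although even a nominally non-dormant line can germinate slowly when fresh. Dehulling removes one barrier, but fresh red rice generally retains substantial dormancy in the intact caryopsis, and working by hand limits pericarp damage. Her parallel germination tests on the same harvest should reveal either problem.

Next I wonder whether the lines would yield RNA differently. If they differ in pericarp colour, proanthocyanidins could interfere with extraction in one more than the other, and both contain abundant starch. However, CTAB with lithium chloride suits such tissue, mixed batches keep extraction day separate from genotype, and the integrity threshold guards against unequal degradation.

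Timing could mislead if she ended up comparing seedlings with seeds. Eight hours at 30 °C should generally precede visible emergence while allowing transcription to resume, so differences in early metabolic activation belong to her question. Some transcripts will have been stored during maturation, but she is asking which differ during imbibition, and that does not require a dry-grain baseline. Poly(A) selection may partly reflect tail length, and whole grain dilutes the embryo signal. Those features define what she measures without undermining a first survey, and 30 million reads should be adequate for it.

Finally, the near-isogenic background and randomised blocks limit genetic and maternal differences. Linked genes in the introgressed segment could still differ in expression or read mapping, which would matter for claiming that a particular transcript causes dormancy, but her aim stops short of that.

I am fairly confident that the risk of a misleading comparison is low, and the most consequential possibility, a weak dormancy contrast, is already being tested. I would go ahead as planned.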